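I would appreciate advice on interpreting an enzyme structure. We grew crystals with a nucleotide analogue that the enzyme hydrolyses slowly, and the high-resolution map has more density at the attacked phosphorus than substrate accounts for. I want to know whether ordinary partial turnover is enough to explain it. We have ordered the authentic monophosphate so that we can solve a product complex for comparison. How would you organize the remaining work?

Any product in your crystal was made in place, while your planned reference would receive it from solution. Attack inverts the phosphorus, and the resulting pose can persist without ordered metal or leaving group. Supplied product may instead relax and vacate the new oxygen's site, making a true mixture look like an intermediate.

Make your main reference by growing the same analogue co-crystals and letting them react to completion, with no replenishment. Measure the first-order hydrolysis constant k and sample several ages around and beyond 3/k. Accept crystals whose omit maps have lost the leaving group but kept a sharp monophosphate, and build that phosphate from ligand-free maps in several of them.

Keep the soak as a comparison, since this difference has been established in only one enzyme. See which pose puts an oxygen in the extra density. If they match, either works.

Finally, refine substrate at q and aged product at 1 − q, both tetrahedral, taking q from the leaving group. A mixture should also show weakened leaving-group and attacking-water density.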